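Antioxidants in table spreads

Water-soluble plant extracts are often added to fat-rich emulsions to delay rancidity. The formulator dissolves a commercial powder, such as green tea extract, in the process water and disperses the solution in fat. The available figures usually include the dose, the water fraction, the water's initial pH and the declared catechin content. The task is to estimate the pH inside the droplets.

A declared content comes from an assay of the catechins alone, leaving most of a low-strength powder undescribed. That remainder may contain acid, since catechins keep best around pH 4 or below. A calculation from catechins suggests near neutrality and can be two or more units too high.

Base the estimate on the entire preparation. Divide the dose by the water fraction, dissolve that concentration in process water, and read the pH. Near 8 g/L, provisionally allow for a value slightly above 4. This guide rests on one product, so test each lot.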